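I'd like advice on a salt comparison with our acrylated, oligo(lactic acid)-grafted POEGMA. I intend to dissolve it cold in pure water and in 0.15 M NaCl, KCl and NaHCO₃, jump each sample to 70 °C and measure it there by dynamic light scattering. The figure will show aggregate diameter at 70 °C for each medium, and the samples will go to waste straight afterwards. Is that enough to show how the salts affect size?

Yes, that design answers your question. A hot reading misleads when it is taken as evidence of crosslinking. This polymer, heated in pure water with dithiol and triethylamine, gives particles that look like nanogels yet dissolve when cooled, which is why permanent ones are made by dripping from tetrahydrofuran. Your figure concerns only aggregate size at 70 °C, and you are measuring that directly.

Keep polymer concentration, sample volume and starting temperature the same throughout. Heat every sample identically and read it after the same interval, since aggregate size depends on thermal history. Enter the viscosity and refractive index for each medium at 70 °C, and use a fresh solution for each replicate, because heating in salt leaves a persistent precipitate.

Expect small particles in pure water and aggregates of roughly a micrometre in the salts. Watch for settling in the latter, and report the spread between replicates. Label the axis as hydrodynamic aggregate diameter at 70 °C and go ahead with your aqueous temperature jumps.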